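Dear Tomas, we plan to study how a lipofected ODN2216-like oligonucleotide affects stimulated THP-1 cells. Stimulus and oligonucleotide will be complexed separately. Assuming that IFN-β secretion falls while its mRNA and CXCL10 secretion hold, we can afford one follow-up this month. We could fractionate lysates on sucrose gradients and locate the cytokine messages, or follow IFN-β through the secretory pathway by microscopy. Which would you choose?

Competition for delivery would be many people's first thought, but separate complexes and an undiminished mRNA response make it unlikely.

The microscopy is attractive only if you assume that, because one protein comes out normally, the others are being made. Yet a cell can withdraw ribosomes from most of its messages and keep them on a select few. Watching one of those makes a synthesis failure resemble a later, protein-specific fault.

In THP-1 cells given this DNA, CXCL10 is among the few, and interferon is silenced along with bulk translation. You would risk a month looking for a trafficking block while overlooking severely stressed cells.

Choose the gradients, because normal CXCL10 secretion doesn't show normal translation. Include untreated cells and an equal mass of oligonucleotide with thymines replacing the terminal guanines, and check viability. Add 100 µg/ml cycloheximide at eight hours, separate on 10–50% sucrose, and record absorbance at 254 nm for the global picture. Spike four fractions equally with foreign RNA before extraction. For each transcript, calculate 2^(Ct_spike − Ct_target) per fraction and divide by the sum. Escape appears as CXCL10 moving heavier while IFNB1 moves lighter.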